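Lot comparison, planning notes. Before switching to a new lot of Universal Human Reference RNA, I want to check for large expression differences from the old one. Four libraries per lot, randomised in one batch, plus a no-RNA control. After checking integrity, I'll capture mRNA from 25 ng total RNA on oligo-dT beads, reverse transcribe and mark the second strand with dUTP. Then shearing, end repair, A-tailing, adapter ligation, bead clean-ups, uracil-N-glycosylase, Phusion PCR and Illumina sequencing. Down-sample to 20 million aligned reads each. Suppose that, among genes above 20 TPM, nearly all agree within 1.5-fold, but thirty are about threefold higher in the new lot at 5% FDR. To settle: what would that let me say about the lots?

The obvious reading is that the lots match broadly among well-expressed genes, but about thirty transcripts really are more abundant, relative to the rest, in the new one.

The low input could undo that if so few molecules survived preparation that PCR amplified chance differences. Roughly, though, 25 ng total RNA holds 0.5 ng mRNA, or several hundred million transcripts, so a gene at 20 TPM starts with around ten thousand copies. Even 1% recovery would leave about a hundred, giving roughly 10% sampling noise per library. That is far short of threefold, and it is already counted in the scatter among the four replicates. Both lots also share one randomised batch, so preparation losses have no reason to favour either.

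The straightforward reading holds. I could say that nearly all genes above 20 TPM agree within 1.5-fold, with thirty clear exceptions, of which perhaps one or two may be false discoveries. I can switch lots, setting new baselines for those thirty and making no claim about rarer transcripts.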